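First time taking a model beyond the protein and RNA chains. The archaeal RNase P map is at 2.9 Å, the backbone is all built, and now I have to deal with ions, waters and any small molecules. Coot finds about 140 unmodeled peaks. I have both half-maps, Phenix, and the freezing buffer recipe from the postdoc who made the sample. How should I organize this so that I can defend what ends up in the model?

Set your acceptance rules first, then work from the largest features to the smallest, logging the evidence for each. At 2.9 Å, expect to defend some ions and ligands but few waters, leaving many peaks empty.

1. List the candidates. Ask the postdoc about purification, assembly and grid additives too, since the freezing recipe omits anything carried over or copurified.
2. Finish the macromolecules. Wrong rotamers, flipped bases and missing termini explain many peaks. Then recalculate the difference map, for example with Servalcat.
3. Keep peaks that appear in both half-maps and survive changes in sharpening. Record height, local resolution and contacts in a spreadsheet.
4. Fit large or elongated features first. Compare plausible candidates, generate restraints with eLBOW, and leave ambiguous density unassigned.
5. Assign metals by coordination. Magnesium is octahedral, with oxygens near 2.1 Å, although fully hydrated magnesium appears as a broad peak about 4 Å from RNA atoms. Potassium has irregular contacts near 2.8 Å. Check the Rpp21 zinc ribbon, if present, for zinc about 2.3 Å from the cysteine sulfurs.
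6. Add waters last, only in the best regions, with hydrogen bond partners at 2.5 to 3.4 Å and no clashes. You can use phenix.douse for suggestions, but inspect each one.
7. Run phenix.real_space_refine with metal coordination restraints. Compare B factors and Q-scores with neighboring atoms, then check MolProbity and CheckMyMetal. Remember that a distance you restrained is not independent evidence of identity.
8. Test for overfitting by perturbing the model, refining against one half-map and comparing model-map FSC against each half. This is a global check, so individual sites still need inspection.

For a quick noise estimate, count negative difference peaks at the same threshold. If they rival the positive ones, raise it.

Be strictest at the catalytic site, where homologous structures can support an assignment but cannot replace density. Put your criteria in the methods, deposit both half-maps, and show density for every site you discuss.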